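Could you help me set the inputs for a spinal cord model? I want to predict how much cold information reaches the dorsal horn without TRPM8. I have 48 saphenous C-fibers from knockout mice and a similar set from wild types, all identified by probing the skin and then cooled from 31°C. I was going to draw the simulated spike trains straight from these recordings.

Collect one more sample first, or your model may receive too little cold input. A class missing from 48 units could still form about 3/48, or 6%, of the population, and it could fire hardest. Being touch-sensitive does not guarantee that it was sampled.

In both genotypes, raise the bath to 33–35°C and move ice slowly over the corium without touching it. Cover at least 100 knockout filaments, search wild types comparably, and record each briskly firing unit during controlled cooling. Model these separately, trying several low abundances. Take the overall responder percentage only from your probed sample.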